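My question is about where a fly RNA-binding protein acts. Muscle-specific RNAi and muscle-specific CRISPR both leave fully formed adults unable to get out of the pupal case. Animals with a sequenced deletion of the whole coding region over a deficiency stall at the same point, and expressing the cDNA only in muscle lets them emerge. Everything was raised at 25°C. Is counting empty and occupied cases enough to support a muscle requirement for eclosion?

Yes, go ahead with the counts. Failure to emerge is generic enough that RNAi and somatic CRISPR could each cause it artifactually, which matters when no null has been examined. Your hemizygous null stalls in the same way, however, and muscle expression rescues it. For each genotype, divide empty cases by total pupae once emergence has finished, using several independent crosses and driver-only controls. Report those fractions with confidence intervals, including the null and the rescue, and conclude that the protein is needed in muscle for eclosion.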